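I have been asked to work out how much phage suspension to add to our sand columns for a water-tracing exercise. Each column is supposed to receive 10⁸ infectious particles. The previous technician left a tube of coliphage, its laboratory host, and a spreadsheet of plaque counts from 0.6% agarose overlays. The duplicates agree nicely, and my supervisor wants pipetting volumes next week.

The volume is just 10⁸ divided by the titer, so everything depends on that number. Matching duplicates cannot reveal a shared bias. An overlay this concentrated could undercount severalfold, and I would overload every column accordingly.

Could I simply dilute the agarose? Even at equal low percentages, it can give fewer plaques than plain agar, at half the width or less. I'll begin with 0.3% bacteriological agar over a 1.5% base.

That advice comes from limited evidence, so I need to see my own counts level off. I'll plate a shared dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate on three independent occasions, keeping cells, overlay volume and incubation identical. Plates get 30 minutes level at about 20 °C, longer for the softest, and stay lid-up if loose.

Then I'll calculate plaques / (mL plated × dilution) and compare the logs. If 0.2% adds nothing over 0.3%, I'll calculate the volumes from the 0.3% titer and keep that recipe for the column outflow too.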